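A step intended to make one chemical change can make others, and we then mistake its handiwork for our sample. Biochemists detect extra sulfur on proteins by attaching a heavy label and running a gel. Yet a protein wholly joined in pairs can emerge as labeled single subunits, probably because labeling severs a delicate sulfur link. The paired form is undercounted.

Synthetic chemists see the pattern when hydrochloric acid, added to free a protected phenol, also replaces bromine with chlorine on a very electron-rich ring. Reversible bromination is probably responsible, and proton NMR can overlook the impostor. Both procedures quietly spend the molecule of interest on making another.

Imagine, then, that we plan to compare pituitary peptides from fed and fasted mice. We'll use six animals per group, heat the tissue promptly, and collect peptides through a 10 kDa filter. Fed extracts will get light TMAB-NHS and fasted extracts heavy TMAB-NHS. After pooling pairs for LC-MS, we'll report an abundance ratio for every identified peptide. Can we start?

Here again a reagent comes between sample and observation, so anything it alters unexpectedly will read low. The tags correspond to the gel label and the acid, and peptide side chains to the sulfur link and the ring. If the heavy preparation does more damage, all six pairs could agree on a fasting-induced decrease that never occurred.

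In peptidase assays, TMAB-NHS impurities can iodinate tyrosine and histidine and cyanylate cysteine, and we should suspect as much in tissue extracts. So amend the plan. Reverse the tags in half the pairs, and search for iodination at +125.897 and +251.793 daltons and cyanylation at +24.995. Exclude every peptide containing those residues, unmodified form and all, unless one extract split between both tags gives equal signals and negligible side products.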